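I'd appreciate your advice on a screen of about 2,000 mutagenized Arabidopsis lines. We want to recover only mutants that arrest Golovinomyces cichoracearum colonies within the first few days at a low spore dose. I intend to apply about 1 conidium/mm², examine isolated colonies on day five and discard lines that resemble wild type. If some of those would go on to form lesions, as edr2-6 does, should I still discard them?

Yes. Sparse, early scoring misleads when it is used to declare a late-lesion mutant susceptible. For example, edr2-6 looks ordinary in it, despite having about a fifth of the wild-type conidiophores per leaf area seven days after heavy inoculation.

Your target is early arrest at a low dose, so resistance of that kind is deliberately outside the screen. Include wild type in each batch, verify the dose on agar-coated coverslips, and record rejected lines as showing no early arrest. Run the screen as designed and keep the lines whose colonies stall.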